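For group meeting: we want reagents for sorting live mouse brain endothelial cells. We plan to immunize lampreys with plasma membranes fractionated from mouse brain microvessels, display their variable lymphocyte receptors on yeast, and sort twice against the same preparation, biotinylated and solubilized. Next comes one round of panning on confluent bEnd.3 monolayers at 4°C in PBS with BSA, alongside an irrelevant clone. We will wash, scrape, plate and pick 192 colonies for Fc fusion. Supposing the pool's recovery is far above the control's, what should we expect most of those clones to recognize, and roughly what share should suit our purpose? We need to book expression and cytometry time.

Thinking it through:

Recovery far above the irrelevant clone argues against general yeast stickiness, and panning at 4°C makes internalization unimportant. Culture drift in bEnd.3 will lose some brain-specific targets, but cannot explain strong recovery. The binding is probably real, so the issue is which antigens are plentiful at every step.

Brain microvessels are thin cells wrapped in a substantial basement membrane. Membrane fractions made from them are likely to carry laminin, collagen IV, nidogen and proteoglycans, in amounts that could exceed most individual surface receptors. The lampreys will respond to that material too. Solubilization removes some, but remaining fragments are readily biotinylated, so two sorts against the same preparation would retain their binders.

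Panning should then remove clones against intracellular proteins. However, it selects for the cell surface only if nothing else is exposed, and confluent bEnd.3 cultures deposit abundant matrix, accessible at gaps and wherever cells retract during cold washes in PBS. Even one percent of a ten square centimetre well is ten million square micrometres, enough for several hundred thousand yeast. Each yeast carries tens of thousands of receptors and can grip dense matrix much more securely than a sparse membrane protein. Scraping then recovers that matrix along with the cells. The irrelevant clone cannot distinguish these outcomes.

Most of the 192 clones are therefore likely to recognize extracellular matrix, which is largely digested or left behind when brain is dissociated for sorting. The direction is fairly likely, while the share is a rough estimate: perhaps a tenth, around twenty clones, will bind suspended cells, and fewer will be unique and selective for endothelium.

Before Fc conversion, screen the colonies as yeast against decellularized bEnd.3 matrix and set the binders aside. Book expression for about twenty fusions, with cytometry on freshly dissociated brain cells counterstained for CD31.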